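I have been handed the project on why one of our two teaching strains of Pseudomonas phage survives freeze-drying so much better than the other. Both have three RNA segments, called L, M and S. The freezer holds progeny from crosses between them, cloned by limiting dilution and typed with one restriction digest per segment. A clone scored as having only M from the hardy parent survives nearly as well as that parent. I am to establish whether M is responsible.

Before I credit M, I need to know what is in that tube. Limiting dilution can start a culture from several particles, and a digest can miss a second version of a segment through uneven amplification or a faint band. It also misses almost every new mutation. The evidence for how often this happens is thin and may not apply to phages, so I will check directly.

The step that matters most is sequencing all three segments from the passage that was freeze-dried, alongside our own parental stocks. I will read the raw traces wherever the parents differ, since a consensus can hide a mixture. Double peaks at several such sites mean both versions are present. A clean M does not clear L or S, because the second population could be another reassortant.

Sanger sequencing generally needs a minority of about 15–25%, so I will run known parental mixtures to measure my detection limit for each segment.

Then I can ask how much hardy phage would explain the result. Using surviving fractions on a linear scale, f = (observed − low)/(high − low), where low and high are the parental values and observed is the clone's lower confidence bound. If these were 0.001, 0.50 and 0.10 respectively, f would be about 0.20. A stock that was four-fifths fragile would thus sit only 0.7 log10 below the hardy parent. I can dismiss mixture only if f clearly exceeds my detection limit. I must also count survivors without regrowth, which could let much rarer phage dominate.

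Next I will plaque-purify again, then genotype and freeze-dry several subclones. Disagreement would suggest a mixed stock. Agreement leaves shared mutations open, so I will list all differences from the parents and test isolates from independent crosses, plus the reciprocal genotype. Even those could share a variant from a parental stock.

If survival follows M across verified clones, I will accept it. Until then, the detected genotype implicates M, with mixture and additional mutations unexcluded.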